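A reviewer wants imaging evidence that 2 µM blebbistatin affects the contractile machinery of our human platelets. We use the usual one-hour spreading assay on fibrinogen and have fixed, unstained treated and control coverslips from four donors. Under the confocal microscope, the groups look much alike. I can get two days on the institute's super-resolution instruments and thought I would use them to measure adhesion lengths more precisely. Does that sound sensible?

Even super-resolved lengths hardly shift at that dose. Use the session to test whether the molecules are more loosely packed. For vinculin, collect STORM localisations, group those inside adhesions by DBSCAN, and report cluster area alongside localisations divided by that area. Treated clusters should be broader and sparser. By STED, expect reduced myosin IIA cluster intensity and reduced actin bundling, calculated as background-subtracted integrated intensity over full width at half maximum. Handle each donor's pair identically. Tell the reviewer that these are indirect signs with limited validation, and check force on microposts.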